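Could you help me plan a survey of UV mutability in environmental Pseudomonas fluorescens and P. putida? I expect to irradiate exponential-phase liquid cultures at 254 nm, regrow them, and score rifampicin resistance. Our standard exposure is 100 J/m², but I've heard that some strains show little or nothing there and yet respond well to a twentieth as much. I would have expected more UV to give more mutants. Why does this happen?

What you heard is right. In both species, 100 J/m² understates or conceals mutagenesis, and a seemingly unresponsive strain can climb severalfold to tens of times at 5 J/m². As for why, it could be that killing leaves too few induced mutants to detect, or it could be that survivors with extensive damage carry out less mutagenesis. I wouldn't bet on one over the other. Here is how I would proceed.

1. Start three or more independent cultures of each isolate in M9 with glucose and casamino acids. Grow them at 30°C until the OD580 is between 0.6 and 0.8.
2. Most importantly, test each at 5 J/m² as well as at 0 and 100. Use 11 ml per 100-mm Petri dish.
3. Take a Pol V carrier and a noncarrier through every dose. Don't let a UV-tolerant control reassure you about negatives, because it responds at 100 J/m² even when your isolates' responses are invisible.
4. Plate dilutions immediately to measure survival, and shake 1.6 ml from each dish overnight at 180 rpm.
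5. Measure viable cells in the regrown cultures. Put 500 μl onto LB containing 100 μg/ml rifampicin, dropping to 100 μl if colonies crowd, and count after 72 hours.
6. Convert both counts to cells per ml and divide resistant by viable. Report each frequency as a multiple of the unirradiated one.

Keep polymerase claims apart from these scores. P. fluorescens can carry several Pol V operons and still test negative at the high dose, whereas P. putida with none gives roughly fivefold induction at the low dose. Look for the genes themselves, and assign responsibility through deletion and complementation.

Most tolerant pseudomonads will be clearly positive at 100 J/m², and you can trust those results. Count low-dose responders as mutable too. For isolates that show nothing at either dose despite sound controls, another exposure might suit them better, so extend the range before you classify them.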